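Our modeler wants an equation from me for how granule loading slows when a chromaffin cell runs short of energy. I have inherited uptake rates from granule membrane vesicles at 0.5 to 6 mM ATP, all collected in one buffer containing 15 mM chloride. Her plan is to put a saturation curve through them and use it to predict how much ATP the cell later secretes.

I must titrate chloride from 0 to 100 mM at every ATP level before fitting anything. The optimum climbs with ATP, so our low-ATP rates probably combine substrate shortage with chloride inhibition. Modeling that inhibition as lost voltage would be wrong, because the potential largely persists.

I will exclude sulfate, phosphate and phosphoenolpyruvate, which inhibit uptake, and subtract concanamycin blanks. Then I will fit peak chloride = a + b × [ATP] within our range and give her the full curves, so she can use rates at her assumed cytosolic chloride.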